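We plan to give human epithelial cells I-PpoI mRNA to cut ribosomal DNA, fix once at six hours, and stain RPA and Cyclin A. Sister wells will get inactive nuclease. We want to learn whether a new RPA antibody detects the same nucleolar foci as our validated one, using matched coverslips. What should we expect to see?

Nonspecific nucleolar staining is the obvious concern, and your inactive wells will expose it. A lone late fixation also catches my eye, because groups that start apart can finish together. Natural killer cells in oxygen-poor blood cultures release granules less readily than controls at three days, but match them at a week. Likewise, RPA after I-PpoI is largely an S/G2 signal for two hours, with G1 following from about four.

That misleads only if you infer cell cycle control from the endpoint. You are comparing antibodies on equivalent samples, so any G1 catch-up is present for both.

Go ahead at six hours, when signal is clear. If the new antibody works, expect it to match the old one, with foci in Cyclin A-positive cells and quite possibly in negative cells too.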